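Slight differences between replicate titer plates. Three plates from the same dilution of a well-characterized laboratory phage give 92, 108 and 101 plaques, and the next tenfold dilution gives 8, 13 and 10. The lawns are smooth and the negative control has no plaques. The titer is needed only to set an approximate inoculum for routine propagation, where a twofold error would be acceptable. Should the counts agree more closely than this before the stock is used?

No, these counts agree as well as you can expect, and the stock is ready to use.

Plaque counts follow Poisson statistics, so the expected standard deviation is about the square root of the mean. At 100 plaques that is 10, and yours is about 8. At 10 plaques it is about 3, so 8, 13 and 10 are equally ordinary. The means, 100.3 and 10.3, also match the tenfold dilution nicely.

To set up the propagation:

1. Use the mean of the higher counts, which is the more precise. With about 300 plaques counted, the 95% counting uncertainty is roughly 12%, far inside your twofold tolerance.
2. Divide that mean by the volume plated in ml and multiply by the dilution factor. For example, 100 plaques from 0.1 ml of a millionfold dilution gives 1 × 10⁹ PFU/ml.
3. Multiply the number of host cells by your usual MOI, then divide by the titer to get the volume to add. If you have no established value, an MOI of 0.01 to 0.1 in an early exponential culture suits most lytic phages.

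If that volume comes out below a couple of microliters, dilute the stock first so you can pipette it accurately. Write the titer and date on the tube, and go ahead without replating.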